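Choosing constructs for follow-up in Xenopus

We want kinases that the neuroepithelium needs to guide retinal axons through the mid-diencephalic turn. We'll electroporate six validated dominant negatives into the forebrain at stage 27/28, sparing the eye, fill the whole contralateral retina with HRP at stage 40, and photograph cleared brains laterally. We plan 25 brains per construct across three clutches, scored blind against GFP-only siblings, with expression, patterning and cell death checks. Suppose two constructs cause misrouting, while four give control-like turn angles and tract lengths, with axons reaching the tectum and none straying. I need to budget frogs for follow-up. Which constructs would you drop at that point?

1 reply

It depends on which failures those four normal-looking results could conceal. Poor expression is the usual worry with a dominant negative, but yours are validated and you are checking expression. Timing is reasonable too, since electroporation at stage 27/28 leaves hours for protein to accumulate before axons reach the turn. For the two positives, sparing the eye and checking patterning and cell death deal with the main alternative explanations.

The harder question is what a whole-retina fill shows when only some axons fail. If the neuroepithelium stops supplying something that growth cones need to get through the turn, they may simply halt there without straying. Electroporation is mosaic, so others can pass over unaffected cells and reach the tectum. Those successful axons define both the turn angle and the tract length, while the stalled ones end inside a densely labelled bundle where their tips are hard to see. A brain could lose a substantial share of its projection at exactly your choice point and still pass every criterion you list. Blind scoring and 25 brains will not fix that, because the measurements do not ask how many axons get through.

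Such a defect should leave the tract disproportionately thin beyond the turn, which you can look for in the photographs you will already have. Measure tract width at fixed distances before and after the turn, supported by staining intensity where the HRP product is unsaturated, and compare the distal-to-proximal ratio with GFP siblings. Taking the ratio within each brain reduces the influence of variable filling, and it costs no frogs.

I would drop none of the four until that comparison is done. Budget now for the two misrouting constructs, add any that show distal thinning across clutches, and drop the remainder. Hidden stalling is only a risk, and all four may prove uninteresting, but I am quite sure that angle and length alone cannot exclude it.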